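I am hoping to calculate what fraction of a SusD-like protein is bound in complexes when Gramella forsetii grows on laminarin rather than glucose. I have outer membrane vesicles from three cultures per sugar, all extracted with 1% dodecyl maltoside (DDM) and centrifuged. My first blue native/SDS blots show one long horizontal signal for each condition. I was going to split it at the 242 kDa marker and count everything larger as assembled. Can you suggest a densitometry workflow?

Get distinct spots before measuring anything. Vesicle extracts can streak despite centrifugation, possibly because of solubilised lipid, so your split could reflect sample composition more than assembly.

Start with one extract per sugar, saving some of each untreated. Add nine volumes of cold native sample buffer containing 0.5% DDM, then concentrate to the starting volume on a 100 kDa regenerated cellulose filter, trying short spins at 3,000 × g. Tighter filters would accumulate detergent. Wash a portion again using 0.1% DDM. Recheck the protein, add G-250 to a quarter of the detergent concentration just before loading, and compare equal loads. The wash has only qualitative support from one species, so this pilot is essential.

Two artefacts could distort your ratio. Free SusD may cross the filter and inflate the assembled share, so blot the filtrates and account for losses. Washing may also split complexes, so watch for new smaller forms.

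Apply the least washing that works to all six extracts identically. Then divide complex-associated signal by total signal on unsaturated blots. If streaking persists, try a detergent-containing glycerol gradient before quantifying.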